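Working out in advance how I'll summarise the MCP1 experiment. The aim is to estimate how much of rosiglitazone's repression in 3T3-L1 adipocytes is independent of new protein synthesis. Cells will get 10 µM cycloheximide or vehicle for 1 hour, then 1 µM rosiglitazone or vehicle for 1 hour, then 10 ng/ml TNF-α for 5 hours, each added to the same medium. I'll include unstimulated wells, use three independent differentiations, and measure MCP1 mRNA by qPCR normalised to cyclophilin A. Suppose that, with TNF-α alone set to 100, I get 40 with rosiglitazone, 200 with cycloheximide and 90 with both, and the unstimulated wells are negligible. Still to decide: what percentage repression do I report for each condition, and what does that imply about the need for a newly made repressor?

Cycloheximide blocks elongation within minutes, and it also raises many inflammatory transcripts by preventing the synthesis of short-lived inhibitors such as IκBα. Each rosiglitazone value therefore needs its own matched control.

Could enough translation escape to make a repressor? At 10 µM, about 2.8 µg/ml, I'd expect roughly 80–95% inhibition. The drug goes in an hour before rosiglitazone and stays throughout, and the doubled MCP1 is consistent with it working. A repressor made at a small fraction of its normal rate would have to deliver almost the full effect, which is unlikely. If one were needed, repression should weaken substantially.

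I'll report 60% repression without cycloheximide (1 − 40/100) and 55% with it (1 − 90/200), calculated within each differentiation and given with the spread. Roughly nine-tenths of the repression persists, and the five-point difference may well be ordinary qPCR variation. Rosiglitazone thus represses MCP1 largely or entirely through proteins already present, with no apparent need for a newly made repressor.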